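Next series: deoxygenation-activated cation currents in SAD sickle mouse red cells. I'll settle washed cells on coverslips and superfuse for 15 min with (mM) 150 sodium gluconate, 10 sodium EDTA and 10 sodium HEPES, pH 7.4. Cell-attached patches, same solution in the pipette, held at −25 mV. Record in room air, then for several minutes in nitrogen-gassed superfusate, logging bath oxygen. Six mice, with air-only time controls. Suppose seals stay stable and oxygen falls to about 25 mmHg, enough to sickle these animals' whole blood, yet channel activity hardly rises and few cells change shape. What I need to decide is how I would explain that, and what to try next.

The scarcity of shape change is your best clue, because it suggests that the haemoglobin never polymerized much, leaving the channels without their stimulus. Your oxygen benchmark comes from whole blood, where chloride and intracellular pH are normal.

Gluconate substitution works well in cells that regulate their pH largely independently of the chloride gradient. Red cells don't, because their abundant band 3 couples the two. In a chloride-free bath, chloride leaves in exchange for bicarbonate, effectively importing base, and traces of dissolved CO2 keep the cycle running. Fifteen minutes of superfusion should be enough to alkalinize the interior by, roughly, half a pH unit or more. External HEPES won't prevent it.

That opposes sickling twice, by raising oxygen affinity and by making deoxygenated sickle haemoglobin more soluble. As a rough estimate, half a unit would lower the half-saturation pressure from 40 to about 22 mmHg, raising saturation at 25 mmHg from around 20% to nearly 60%. That is ample to suppress polymerization. Shrinkage from salt loss works the other way, but your unchanged shapes suggest that it doesn't compensate.

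EDTA could also matter by removing calcium-dependent amplification, and chloride removal shifts the membrane potential and thus your driving force. Neither readily explains the missing sickling, since polymerization needs no external calcium.

I would explain the result as probable alkalinization preventing sickling, and would not take it as evidence that the conductance is absent. Next, use a NaCl bath and keep gluconate and EDTA in the pipette, which still favours cation currents through the patch. First compare sickling of unpatched cells at 25 mmHg in chloride and gluconate baths, with EDTA matched, and measure the pH of lysed packed cells. I expect chloride to restore sickling and, with it, the rise in activity. If the bath must stay chloride-free, try much lower oxygen and verify sickling before patching.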